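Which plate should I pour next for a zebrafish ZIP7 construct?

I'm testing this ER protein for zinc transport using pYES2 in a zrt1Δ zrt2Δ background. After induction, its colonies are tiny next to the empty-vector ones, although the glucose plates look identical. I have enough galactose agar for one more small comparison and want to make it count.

Pour galactose plates with and without 20 µM TPEN, and spot both strains on each. Reduce the dose if the control falters. An ER ZIP can apparently overload the cytosol with zinc even in uptake mutants, and TPEN chelates inside cells. Look for bigger ZIP7 colonies, as a weaker control proves nothing. Rescue is consistent with transport, because zinc removal shouldn't fix ordinary overexpression toxicity. A zinc plate tells you less, since sick cells may tolerate any extra stress badly. Evidence across ZIPs is limited, so later check a transport-dead mutant.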